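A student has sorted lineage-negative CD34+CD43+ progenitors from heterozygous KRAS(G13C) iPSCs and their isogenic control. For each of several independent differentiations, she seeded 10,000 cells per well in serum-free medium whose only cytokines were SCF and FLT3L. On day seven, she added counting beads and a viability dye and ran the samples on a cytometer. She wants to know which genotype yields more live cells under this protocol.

Divide the mutant's absolute viable count by the control's within each differentiation. The calculation follows from how the cytometer samples a tube.

If the tube holds N live cells and B beads, acquiring a fraction f gives about V = fN viable events and b = fB bead events. Eliminating f gives N = V × B / b. Each well began with 10,000 cells, so the inputs cancel, and R = N(mutant) / N(control) is also the ratio of fold expansions.

R can mislead when an IL-3-containing culture is taken to represent the mutation generally. IL-3 can put these mutants behind wild type even while their survivors carry more BCL-xL, which is why that marker cannot establish population survival. Her wells contain no IL-3, however, and her question concerns only this protocol. The ordinary comparison is valid, and she needs no additional cytokine arms.

Better cycling and survival in SCF plus FLT3L would favor R above one. Because laboratories have had mixed results, she should check that against her replicates and report R with its spread.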